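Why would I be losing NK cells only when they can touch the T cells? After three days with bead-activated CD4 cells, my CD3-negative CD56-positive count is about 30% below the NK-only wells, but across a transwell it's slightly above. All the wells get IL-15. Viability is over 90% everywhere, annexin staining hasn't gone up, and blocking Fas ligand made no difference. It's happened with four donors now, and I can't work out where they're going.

My best bet is that they're still there, but now stain for CD3 and fall outside your gate. NK cells can pick up CD3 from activated CD4 cells they touch, enough to explain a gap this size. That fits the contact dependence and lack of death, while the slight transwell gain is probably T cell IL-2.

These are the causes I'd consider, likeliest first:

1. They've acquired CD3. Reopen your files and recount live CD56+ singlets in every condition, keeping CD3-dim cells and excluding only those as bright as T cells in the same well. Confirm with NKp46 or CD16 if you have them, since some activated T cells express CD56. Don't gate on CD4-negative cells instead, as these NK cells can be CD4-dim too.
2. They're in conjugates or clumps. Drop the singlet gate, widen the scatter gate, and look for CD3-bright CD56+ events with high pulse width. Large clumps never reach the file, so also harvest with cold PBS containing 2 to 5 mM EDTA, pipette firmly, and check the wells under the microscope. Disperse them before filtering or removing beads, as the magnet takes trapped cells too.
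3. Activation has increased their size or shifted CD56 intensity. Look for large or CD56-low cells, and use a tracking dye to identify them independently.
4. They're dividing less. Fewer cells than the control needn't mean loss, so compare with the input count. Contact inhibition or local competition for IL-15 would show as less dye dilution. If so, try more IL-15 or fewer T cells, and block TGF-beta if the deficit persists.
5. They died early and disintegrated. This is less likely, but day-three annexin would miss it, and Fas ligand blockade covers only one pathway. Counts and annexin at 6 and 24 hours would catch it.

If the old files don't settle it, label the NK cells with CellTrace Violet before mixing, then compare your usual harvest with the EDTA harvest in parallel wells. Add counting beads before any washes and count every live dye-positive cell event, whatever its CD3 signal. Dye-positive singlets that stay CD3-dim after EDTA point to transfer. Include NK and T cells cultured separately and mixed just before staining, to reveal losses during processing.

If the gap closes, keep the inclusive gate and EDTA harvest for all wells. If it remains alongside fewer divisions, you have real contact-dependent suppression worth pursuing.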